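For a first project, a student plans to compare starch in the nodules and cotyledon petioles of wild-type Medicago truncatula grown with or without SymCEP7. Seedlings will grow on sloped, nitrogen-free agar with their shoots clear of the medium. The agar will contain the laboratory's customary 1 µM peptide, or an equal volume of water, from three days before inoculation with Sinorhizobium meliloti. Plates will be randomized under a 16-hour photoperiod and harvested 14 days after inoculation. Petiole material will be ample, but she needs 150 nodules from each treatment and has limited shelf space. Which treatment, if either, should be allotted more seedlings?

Since petioles are plentiful, we can set the seedling number for each treatment at 150 divided by its expected nodules per plant. Whichever group nodulates less needs more of the shelf.

CEP peptides signal nitrogen demand from root to shoot, where the receptor CRA2 promotes the root's competence to nodulate. SymCEP7 acts through this pathway, so we expect more nodules on treated plants. Keeping the shoots off the agar should not prevent that, because peptide supplied to roots can travel in the xylem, and three days of pretreatment gives the signal time to act.

Could these conditions reverse the advantage? Nitrogen-starved controls already make their own CEPs, and autoregulation limits nodule number in both groups, but those effects would narrow the gap without reversing it. We might also worry that 1 µM is high enough to restrict root growth and remove infection sites. However, the characteristic effect of CEPs in Medicago is fewer lateral roots, while early nodules on plates form largely on the primary root. From memory, micromolar CEP treatment still promotes nodulation, and SymCEP7 has comparatively little effect on lateral roots. Fourteen days is enough for visible nodules in both groups, and randomization deals with shelf position.

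We therefore have a likely direction, though no exact effect size. If we guess four nodules per control plant and six per treated plant, she would need 38 and 25 seedlings respectively, before the usual allowance for losses. The laboratory's normal control yield should set the actual total.

The water control is the group more likely to fall short of 150 nodules, so we would give it more seedlings, starting at roughly three for every two on SymCEP7.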